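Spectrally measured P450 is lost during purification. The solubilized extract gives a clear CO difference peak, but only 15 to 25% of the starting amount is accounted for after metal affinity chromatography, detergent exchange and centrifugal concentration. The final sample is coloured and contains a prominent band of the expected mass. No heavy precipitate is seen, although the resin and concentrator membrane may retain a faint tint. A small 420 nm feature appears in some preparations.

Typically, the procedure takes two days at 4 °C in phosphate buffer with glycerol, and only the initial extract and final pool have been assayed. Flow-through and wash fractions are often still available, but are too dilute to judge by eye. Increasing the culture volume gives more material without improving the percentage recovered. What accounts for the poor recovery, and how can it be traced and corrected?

The likeliest cause is aggregation and adsorption of hydrophobic P450 on the resin and concentrator, particularly when detergent is changed. Neither needs to produce visible precipitate, and three steps at 60% each leave only 22%. The small 420 nm feature argues against P420 as the main loss, although enzyme that has lost its heme would go undetected.

Trace it with a balance of total nmol at every step. Start with the saved flow-through and washes, using CO difference spectra and 91 mM⁻¹ cm⁻¹ for A450 minus A490. Even a colourless 0.1 µM fraction gives about 0.009 in a 1 cm cell. Extract some resin and the membrane with SDS for a gel, then apply the matching fix.

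1. Protein on the resin indicates aggregation or incomplete elution. Keep detergent, 20% glycerol and 300 to 500 mM NaCl throughout, use less resin, and pause for ten minutes during elution.

2. Loss during exchange or concentration indicates poor solubility or adsorption. Keep the new detergent above its CMC, retain the salt, and mix between five minute spins on regenerated cellulose. Test the exchange on an aliquot first.

3. P450 in the flow-through or washes indicates weak capture. Remove EDTA, lower imidazole to 5 mM or less for loading, and bind in batch for one to two hours. Rebinding to fresh resin suggests overloading and rescues material.

4. Protein recovered with a falling Soret to A280 ratio, or rising P420, indicates damage. Add a known substrate, remove imidazole promptly, and finish in one day. Extract held at 4 °C for two days shows whether time alone matters.

5. Apparent loss can come from the assay. Imidazole can slow CO complex formation, so read to a plateau. Some P450s, such as CYP11B1, still read low because dithionite only partly reduces them, to an extent that can depend on the detergent. If the final pool's absolute spectrum shows ferric enzyme remaining after dithionite and CO, quantify an unreduced aliquot, fully shifted to high spin with substrate, using 96 mM⁻¹ cm⁻¹ at 393 nm. Also confirm that the starting signal survives an hour at 100,000 g, since membrane fragments inflate it.

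Fix the largest loss first, aiming for roughly 50% overall. If concentration remains the problem, replace it with step elution from a small ion exchange column, which can exchange detergent at the same time.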